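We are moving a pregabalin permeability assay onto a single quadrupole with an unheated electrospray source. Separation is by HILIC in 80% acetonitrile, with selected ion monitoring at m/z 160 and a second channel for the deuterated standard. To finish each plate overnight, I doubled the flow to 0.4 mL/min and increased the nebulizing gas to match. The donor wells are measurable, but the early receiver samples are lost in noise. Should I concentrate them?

Weak peaks like these can arise when the amine reaches the analyzer carrying acetonitrile. With an unheated source, both of your changes can favor [M+ACN+H]⁺, so pregabalin may be abundant at m/z 201 while 160 is nearly empty. Your selected channels would never show it.

Before concentrating anything, inject a standard through the column in scan mode. Note the absolute intensities of 160 and 201 at the old and new flows and gas settings. Then raise the drying gas and inlet temperature, bearing in mind that declustering may not restore 160.

If 201 stays on top, monitor it, move the deuterated standard's channel up by 41 too, and calibrate on their area ratio with the source settings locked. Staying with 160 would mean turning both flows back down.

You cannot select a precursor and then check its fragments, so examine blank receiver buffer carefully for interference. Support for this approach comes from a different drug and instrument. Compare both channels in spiked buffer, and accept your lowest level only with accuracy within ±20% and CV at most 20%.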